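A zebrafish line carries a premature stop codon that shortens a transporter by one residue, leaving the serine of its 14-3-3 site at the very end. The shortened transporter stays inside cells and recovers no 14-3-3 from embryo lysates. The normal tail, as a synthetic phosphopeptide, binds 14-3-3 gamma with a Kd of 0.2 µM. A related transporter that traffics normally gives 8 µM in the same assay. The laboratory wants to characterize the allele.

**What Kd should you predict for the shortened phosphopeptide?**

Multiply its own parent's Kd by about 3 to 25, giving 0.6 to 5 µM. The empty pull-down tempts a much higher guess, but it depends on cellular phosphorylation, which the deletion may also impair. Because this range comes from very few tails, test it by titrating 10 nM labelled phosphopeptide with 1 nM to 100 µM gamma.

**How could such a peptide belong to a failed transporter?**

With 14-3-3 in excess at concentration P, occupancy is approximately f × P/(Kd + P), where f is the phosphorylated fraction. Moderate losses in both terms can leave little bound. If the mutant proves tighter than the functional relative's 8 µM, affinity alone cannot explain its retention.

**What else should you measure?**

Measure phosphorylation independently. Compare both tails in a brief kinase reaction, because a long one lets a poor substrate catch up. Then estimate f in embryos on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls.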